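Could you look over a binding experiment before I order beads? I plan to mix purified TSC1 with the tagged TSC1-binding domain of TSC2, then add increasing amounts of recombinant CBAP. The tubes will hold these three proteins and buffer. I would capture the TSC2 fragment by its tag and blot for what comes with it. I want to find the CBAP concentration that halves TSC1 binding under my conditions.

Your choice of bait is right. A subunit bait can mislead when the question concerns complexes bound to a kinase in a lysate. In Jurkat cells, for instance, removing CBAP increases the TSC1 recovered with Akt without altering what subunit pulldowns show. Your tubes contain no Akt, so there is no kinase-bound pool to overlook, and the TSC2 fragment holds exactly the interaction you want to measure.

Keep the fragment and TSC1 constant across the series. Include a tube without CBAP as your reference, and one without the fragment to measure sticking to the beads. Give every tube the same incubation and washes, then blot the eluates for the fragment, TSC1 and CBAP.

Subtract background, divide TSC1 by recovered fragment, and express each value relative to the reference. CBAP competes with TSC1 for this isolated domain, so expect the TSC1 signal to decline as you add more. Go ahead with the tag capture, and read your concentration where the curve crosses 50%.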